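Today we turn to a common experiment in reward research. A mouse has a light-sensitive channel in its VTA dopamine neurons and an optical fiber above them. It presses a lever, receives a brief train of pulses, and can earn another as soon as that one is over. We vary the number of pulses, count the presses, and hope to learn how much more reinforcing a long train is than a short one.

Ask yourselves how fast a mouse can move its paw. If a small train already gets it working that fast, a better one has no way to show itself. At 25 Hz, four, eight and sixteen pulses can all look alike. But make the mouse wait a second after each train, and you may see sixteen hold up, eight sag and four fall to the floor. That wait is the thing to remember.

First, train to stable rates with immediate re-arming, then take away any cue, since animals will press for cues too.

Second, add your 1 s lockout, starting the clock when the train ends. Presses during the train or the lockout earn nothing, but log each kind separately.

Third, bracket it. Use one train length per session and ten-minute blocks at zero, one, three, ten and zero seconds. If pressing returns at the end, fatigue is unlikely.

Fourth, count presses in the last five minutes of each block, take square roots, and test the within-subject interaction of length and lockout. Rewards earned tell you less, because the schedule caps them.

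Fifth, tune the wait. If everything stays near baseline, go slightly longer, and if everything dies away, go shorter. Please do run this pilot, because the evidence is narrow and labs disagree. Mice can largely give up at three seconds, yet gradually trained rats can work on twenty-second intervals.

Sixth, check availability. Duration D is (pulses − 1)/frequency + pulse width, and five minutes holds about 300/(D + lockout) trains, with times in seconds. Short trains are on offer more often, so access cannot explain their losing. Make sure long trains don't win solely through presses during the light.

Could you demand more presses instead? Perhaps, but fifteen per reward can collapse responding in mice that would readily pay that for food. Pilot random ratios of five to ten. They can separate 50 from 20 Hz in rats, though that concerns frequency rather than duration.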